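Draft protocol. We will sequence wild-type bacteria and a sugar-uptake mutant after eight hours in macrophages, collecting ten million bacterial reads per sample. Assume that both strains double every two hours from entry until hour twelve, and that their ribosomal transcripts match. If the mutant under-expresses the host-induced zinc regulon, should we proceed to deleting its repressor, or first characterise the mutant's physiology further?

Comments. Swamping by host RNA is the usual fear, but your depth is counted in bacterial reads.

You are, however, reading gene activity from accumulated RNA, and a stock can look normal after production stops. An uptake mutant that goes quiescent can keep ordinary ribosomal transcript levels while missing everything that wild type induces. That explanation requires inactive cells. Yours divide at the wild-type rate straight through the sampling time, which is impossible without making RNA and protein. Proceed to the repressor.

1. Delete it in both backgrounds.
2. Confirm derepression of a target transcript in culture.
3. Measure that transcript at eight hours in macrophages, and see whether the gap between the strains closes.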